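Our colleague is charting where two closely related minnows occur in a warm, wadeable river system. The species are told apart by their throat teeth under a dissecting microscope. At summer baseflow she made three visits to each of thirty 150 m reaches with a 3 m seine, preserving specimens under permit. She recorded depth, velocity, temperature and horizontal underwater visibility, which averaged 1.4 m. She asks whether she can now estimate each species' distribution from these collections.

Records like these arise in stages: a species must occupy the reach, be encountered during a visit, and then be correctly identified. The choice of gear affects both of the last two stages.

When open-water minnows can be recognized by sight and visibility exceeds about 1 m, a short seine tends to lose at the encounter stage, and snorkeling often produces two to three times as many detections. These two species, however, are separated by their throat teeth. A snorkeler could not assign a sighting to either one, however clear the water. Collecting specimens was necessary, and her seine records are suitable for the usual analysis.

1. She should finish the laboratory identifications, keeping each specimen linked to its reach and date.
2. For each species, she should build a table with a row per reach and a column per visit, entering 1 for a confirmed specimen and 0 otherwise.
3. She should fit an occupancy model with separate occupancy for each species. The logit of detection should depend on species, clarity, depth, depth squared, velocity and temperature. Clarity and current belong there because cloudier or faster water can reduce seine detection. No method term is needed, since she used one gear throughout.
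4. From the fitted per-visit detection p, she should compute (1 − p)^3, the chance that three independent visits miss a species that is present. For example, p = 0.5 gives 12.5%.
5. She should examine the uncertainty intervals and schedule more collecting, by seine or another capture method, wherever a miss remains plausible.
6. She should map confirmed occurrences, and show the estimated probability of occupancy at reaches where a species was never collected.

Her field method needs no change, and she can proceed with the data she has.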